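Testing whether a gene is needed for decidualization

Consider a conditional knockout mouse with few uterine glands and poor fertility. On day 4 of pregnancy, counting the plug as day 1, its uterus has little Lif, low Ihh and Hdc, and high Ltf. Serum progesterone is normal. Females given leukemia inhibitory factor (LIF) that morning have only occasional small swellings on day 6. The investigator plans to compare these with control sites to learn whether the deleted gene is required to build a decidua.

Such data can arise when a weak progesterone response slows uterine priming. LIF arrives before the tissue can respond, so poor decidua may reflect late attachment and incomplete priming rather than a direct requirement for the gene.

First secure attachment. Check whether mutant Ihh, Hdc, Fst and Ltf on day 5 approach day 4 control values. If so, inject 50 µg LIF intraperitoneally at 09:00 on day 5, and confirm attachment on day 6 by blue dye and COX2 staining, alongside vehicle-treated mutants. Then compare Bmp2 and Wnt4 in day 7 mutants and day 6 controls, which matches time since attachment.

If a deficit remains, lengthen priming by inducing diapause in both genotypes. Ovariectomize on the morning of day 4, and give 2 mg progesterone subcutaneously daily from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously plus 50 µg LIF. Score attachment on day 10 and decidualization on days 11 and 13. Recovery shows that decidua can form without the gene, although not that pregnancy can reach term. These timings rest on one line, so measure your own lag.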